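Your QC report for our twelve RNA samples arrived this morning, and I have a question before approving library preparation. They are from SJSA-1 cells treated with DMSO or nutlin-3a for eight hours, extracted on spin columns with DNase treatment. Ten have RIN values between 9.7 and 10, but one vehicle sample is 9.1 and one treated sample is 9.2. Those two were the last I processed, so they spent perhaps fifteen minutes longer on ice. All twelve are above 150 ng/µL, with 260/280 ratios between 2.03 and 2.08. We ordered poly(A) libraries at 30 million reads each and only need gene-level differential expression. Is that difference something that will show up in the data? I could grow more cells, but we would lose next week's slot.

No, I wouldn't expect that difference to show up in any meaningful way. Please approve all twelve and keep next week's slot.

RIN values of 9.1 and 9.2 indicate excellent RNA, comfortably above the 7 or 8 usually required for poly(A) libraries. Degradation matters because it biases coverage toward the 3' ends of transcripts, but any such effect will be very small in this range, particularly for gene-level counts. The extra fifteen minutes on ice may not even be responsible, since RIN can vary by a few tenths between runs of the same sample.

Your concentrations are ample, the purity ratios are right where they should be, and 30 million reads is plenty for this analysis. It also helps that the two samples fall in different groups, so the difference isn't confounded with treatment. Eight hours of nutlin-3a in SJSA-1 cells should produce a p53 response that dwarfs it.

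When the data arrive, analyze all twelve as usual, with no need for RIN as a covariate. On the routine PCA plot, expect the samples to separate by treatment, with CDKN1A, MDM2 and BBC3 among the clearly induced genes. If you have leftover RNA, keep it at -80°C for any qPCR follow-up.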